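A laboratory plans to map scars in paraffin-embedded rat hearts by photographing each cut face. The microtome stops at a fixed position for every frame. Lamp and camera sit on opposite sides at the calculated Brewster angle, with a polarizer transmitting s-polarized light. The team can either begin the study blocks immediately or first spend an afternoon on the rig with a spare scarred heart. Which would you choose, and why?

Model answer: Misregistration between frames is the usual concern, but the fixed stop largely removes it.

The weakness is that the setting was calculated for an interface, with no reference to the features being sought. Selecting an interface's reflection can emphasize its texture at the expense of its contents. In paraffin brain blocks, exact Brewster lighting yields strong knife marks and feeble anatomy, probably because the wax outshines the tissue. Heart may behave similarly, in which case scars would be missed as the blocks were consumed.

The team should use the spare. On a face containing scar and muscle, they should retain the polarizer and camera position, and compare the calculated setting with several in which the lamp is a few degrees higher and pointed downward. This restores contrast in brain, though excessive offset reveals buried tissue. They should look for the clearest scar with negligible show-through, confirm its border on a stained section, and fix the lamp there. The stain must also decide whether scar is bright or dark, because brightness order may change with the offset.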